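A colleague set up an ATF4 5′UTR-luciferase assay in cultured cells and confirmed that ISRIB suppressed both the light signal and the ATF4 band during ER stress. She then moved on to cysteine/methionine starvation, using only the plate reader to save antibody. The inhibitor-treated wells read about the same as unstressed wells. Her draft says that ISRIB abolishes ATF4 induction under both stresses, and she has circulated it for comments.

The starvation claim needs its own Western blot. In that condition, ISRIB can eliminate reporter induction and still leave ATF4 protein above the fed level. The reporter responds weakly to starvation and does not capture ATF4 transcription or degradation, so its good performance during ER stress cannot support this conclusion.

She should repeat the unstressed, starved and tunicamycin conditions with and without inhibitor, sampling for light and protein simultaneously. After looking at the reporter's fold induction, she should divide the drop caused by ISRIB by the rise caused by stress: (stressed − stressed with inhibitor)/(stressed − unstressed). Each readout gets its own reported value, and a denominator close to replicate noise makes that value undependable. An intermediate starvation band alongside a blocked tunicamycin response would indicate partial suppression by an active drug.

Evidence for this mismatch is narrow and its cause is unknown, so she cannot assume its size in her cells. Until she has the blot, the draft should say only that ISRIB blocked reporter induction during starvation.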